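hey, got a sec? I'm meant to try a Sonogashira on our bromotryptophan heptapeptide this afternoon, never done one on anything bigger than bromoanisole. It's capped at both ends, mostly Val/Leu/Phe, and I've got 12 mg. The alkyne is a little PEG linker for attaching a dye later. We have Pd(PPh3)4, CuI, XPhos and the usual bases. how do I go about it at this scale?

I'd use Pd(PPh3)4 and CuI in DMF at 80 °C, and try 2 mg before committing the rest. Your peptide is probably around 1,000 g/mol, so that's about 2 µmol. First check the linker's other end: a protected amine or an alcohol is fine, but an azide, NHS ester or maleimide should go on afterwards.

For the test, use 4 equivalents of alkyne, 20 mol% Pd(PPh3)4 (about 0.5 mg), 10 mol% CuI and 20 equivalents of triethylamine (about 6 µL) in 150 to 200 µL of DMF. Dispense the catalysts from fresh stocks in degassed solvent, using acetonitrile for the CuI. The palladium should be bright yellow. The indole NH can stay unprotected.

Dissolve the peptide first, since Val/Leu/Phe sequences tend to aggregate. If it stays hazy or gels after warming and sonication, switch to NMP or add DMSO. Work in a small septum vial under argon, with solvent sparged for 15 minutes, because oxygen kills the catalyst and dimerises the alkyne. Add half the alkyne at the start and half after an hour.

Check by LC-MS at one and three hours, diluting 2 µL into methanol and filtering. The product loses the bromine doublet and gains the alkyne's mass minus 80, measured from the lower peak. If it's progressing cleanly, leave it overnight, then scale up with another 8 mg or so.

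If it stalls or gives mostly alkyne dimer, go copper-free with 10 mol% PdCl2(MeCN)2 or palladium acetate, 30 mol% XPhos and 3 equivalents of caesium carbonate in DMF at 65 to 80 °C. That often suits electron-rich bromides better, so run it alongside if you can borrow the palladium salt. Keep the heating short to limit epimerisation.

Skip extraction and silica. Dilute with DMSO, spin down the solids and purify by reversed-phase HPLC, using formic acid if the linker carries Boc. Stirring with a thiol scavenger resin beforehand removes metals that could interfere with the dye step.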